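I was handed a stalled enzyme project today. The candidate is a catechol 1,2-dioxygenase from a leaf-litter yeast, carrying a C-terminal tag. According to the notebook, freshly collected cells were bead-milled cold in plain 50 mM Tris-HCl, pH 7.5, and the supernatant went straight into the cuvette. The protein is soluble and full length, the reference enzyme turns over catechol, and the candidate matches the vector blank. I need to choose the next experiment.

I will test iron loading first, by growing the cells with supplemental iron and measuring catechol cleavage again. Had the extract contained cOmplete EDTA-free cocktail or EDTA, or been stored, I would first remake it, because such handling can hide a functional enzyme. But this was plain Tris and the sample was used immediately, so there is nothing to omit and the negative stands for this preparation. If iron changes nothing, I will try an untagged construct and then other substrates before questioning the annotation.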